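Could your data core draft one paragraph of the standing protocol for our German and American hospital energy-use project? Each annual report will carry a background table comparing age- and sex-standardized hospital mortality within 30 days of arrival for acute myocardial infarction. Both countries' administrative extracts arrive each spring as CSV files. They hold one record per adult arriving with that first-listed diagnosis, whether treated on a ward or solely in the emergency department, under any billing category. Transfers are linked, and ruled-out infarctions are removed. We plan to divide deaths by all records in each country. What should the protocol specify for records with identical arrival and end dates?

It helps to picture who arrives and leaves on the same date. Some patients die within hours, some leave against advice, and a few are sent home. They are probably a small share of all records, but they can hold a large share of the deaths, because the risk from an infarction is highest at the start. As an illustration, suppose that 80 of 1,000 patients die, and that 30 records are same-day, including 20 of the deaths. Dropping those records would lower mortality from 8.0% to about 6.2%, simply by hiding the earliest deaths.

The next thing to ask is whether the two countries capture these patients equally. An inpatient-only file could miss an American who died in the emergency department or was held under observation, while including a similar German patient as an admission. Your extracts cover ward and emergency care under every billing category, so that imbalance does not arise here.

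There are two other usual reasons to distrust very short stays. A patient sent promptly to another hospital might be counted twice, once as a survivor, but your transfers are linked. A patient whose suspected infarction was quickly excluded might dilute the denominator, but those records have already been removed. Nor does a stay of zero days upset the arithmetic, since you are dividing by records and not by days in hospital. I am therefore confident that your planned calculation suits this background table.

The protocol should read: "Records with identical arrival and end dates are retained in both countries and treated like all other records. Each counts once in the denominator and, if the patient died in hospital, once in the numerator, with the arrival date counted as day zero. No minimum length of stay applies. Age and sex standardization uses all records."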